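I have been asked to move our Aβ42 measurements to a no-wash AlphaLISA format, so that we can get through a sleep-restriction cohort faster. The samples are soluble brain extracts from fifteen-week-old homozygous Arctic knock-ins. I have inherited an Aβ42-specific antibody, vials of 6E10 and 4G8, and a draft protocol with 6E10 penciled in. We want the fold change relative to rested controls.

I suppose 4G8 was dropped because Arctic sits in its epitope. That doesn't tell me which pair is more sensitive, since background and accessibility count too. There are hints that 4G8 does better in such brains on MSD, but this format could differ. I'll titrate one pooled extract with both pairs and keep whichever stays quantifiable at the higher dilution, provided linearity and spike recovery hold. Any constant under-reading should cancel in my fold change. I won't trust absolute concentrations without an Arctic standard.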